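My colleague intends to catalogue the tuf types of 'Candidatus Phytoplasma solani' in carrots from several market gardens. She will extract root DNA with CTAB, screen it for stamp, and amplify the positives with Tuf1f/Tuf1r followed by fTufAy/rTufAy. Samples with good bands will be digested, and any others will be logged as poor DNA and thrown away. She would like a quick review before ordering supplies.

A catalogue made this way could omit many infected carrots and wrongly blame their DNA. In beet taproots from the Pannonian Plain, this assay gives faint or missing bands for nearly half of infected sugar beets and can miss a whole batch of red beets. Most of those extracts still amplify for vmp1. Carrots may behave differently, but she should not take the assay's reliability for granted.

She should order fusAF1, fusAF2 and tufBR1 along with her usual primers. For any stamp-positive carrot without a clear band, the first thing to try is fusAF1/tufBR1 followed by fusAF2/tufBR1. That brings back about nine in ten sugar beet failures. To check how it performs in carrot, she should count failures and recoveries in her first batch, with positive and no-template controls in each run.

Products from either system then need separate HpaII and TaiI digests, resolved on 8% polyacrylamide with tuf-a, tuf-b and tuf-d references. I would approve the plan once the disposal step is replaced by this rerun.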